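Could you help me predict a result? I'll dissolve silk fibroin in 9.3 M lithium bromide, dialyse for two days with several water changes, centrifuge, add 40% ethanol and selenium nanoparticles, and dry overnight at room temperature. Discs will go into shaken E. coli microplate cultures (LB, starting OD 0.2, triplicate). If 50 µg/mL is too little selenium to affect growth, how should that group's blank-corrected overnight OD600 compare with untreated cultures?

The first thing I'd consider is whether the carrier could inhibit growth by itself. Lithium bromide starts very concentrated, but it is small and dialyses readily. Even four changes at a rough twentyfold dilution each would leave less than 0.1 mM, whereas E. coli in LB generally needs something around 100 mM or more to be slowed appreciably. Ethanol would need to reach a few percent in the well, and overnight drying of a thin film should leave only traces. Fibroin itself has little antibacterial activity, and it is unlikely to add much nutrition to a medium as rich as LB. None of these should shift the final density noticeably.

The other question is optical. OD600 was developed for uniform cell suspensions in clear liquid, and it assumes that nothing else in the beam changes. A silk disc can be cloudy and move about, and selenium nanoparticles absorb and scatter some light at 600 nm. However, ethanol promotes the beta-sheet structure that makes fibroin insoluble, so the discs should stay largely intact and retain most of their particles. Any released selenium should contribute little beside a dense overnight culture, and a matched blank will account for most of it. A disc lying in the beam could add more, but that is easily avoided by reading the liquid separately.

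If 50 µg/mL is too little selenium to affect growth, I would expect that group's blank-corrected overnight OD600 to be about the same as that of untreated cultures, within ordinary well-to-well variation. Use the same type of disc incubated in sterile LB as the blank, and transfer the liquid to fresh wells for reading, diluting it if it is beyond the reader's linear range.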